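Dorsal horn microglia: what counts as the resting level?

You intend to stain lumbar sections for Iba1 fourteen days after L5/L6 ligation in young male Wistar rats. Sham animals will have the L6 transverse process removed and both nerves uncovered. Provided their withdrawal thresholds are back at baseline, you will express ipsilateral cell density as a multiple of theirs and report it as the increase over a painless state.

The weak point is the denominator. At fourteen days, at least some such shams are more hyperalgesic in the ipsilateral paw than naive rats, although neither threshold nor weight bearing reveals it. That doesn't establish any change in their microglia, but it undermines the word "painless". Not every lab gets this result, so examine your own cohort.

Most importantly, run age-matched naive rats through the same testing and staining. Before surgery and before perfusion, apply ascending filaments beyond the withdrawal threshold, five times each and at least 5 s apart. Rate coded videos, with backs out of view, from 0 for no reaction to 4 for licking or biting. Find each animal's signed change in above-threshold score.

Choose a meaningful excess from the naive rats' session-to-session scatter. Shams pass on this measure if ligated rats score high and the confidence interval for their own gain over naive rats stays entirely under that excess. An inconclusive interval is no pass.

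Report ligated versus sham density as the effect of tying the nerves, and take the resting level from naive sections.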